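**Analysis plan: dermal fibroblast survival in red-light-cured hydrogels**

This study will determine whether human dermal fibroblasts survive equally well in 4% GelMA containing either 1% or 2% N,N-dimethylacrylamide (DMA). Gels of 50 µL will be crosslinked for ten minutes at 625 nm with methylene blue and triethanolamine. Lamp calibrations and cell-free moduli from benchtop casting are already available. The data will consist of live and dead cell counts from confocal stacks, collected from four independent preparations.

**Eligible batches.** The primary analysis will include only gels kept at about 4 °C from curing through washout. Each will receive two cold ten-minute washes of 3 mL and a medium exchange before reaching 37 °C. Brief illumination can leave the majority of DMA unpolymerised, and warm cells are much more vulnerable to it. Conventional warm rinsing would thus build avoidable handling damage into the comparison.

**Material checks.** Time spent chilled before illumination will be fixed and logged, as it can raise stiffness. Moduli will be measured anew for every condition, including controls. Cell-free gels must withstand one hour at 37 °C to demonstrate covalent crosslinking.

**Outcomes.** Live fractions will be compared within each preparation on days 0, 1 and 7. Day one is primary, because immediate staining overlooks cells that die later. A moderate decline will be interpreted alongside day-seven recovery and spreading.

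**Limitations.** Cold protection has little supporting evidence, and cold washing has not been evaluated alone. We will confirm that these cells tolerate chilling and report room-temperature controls separately.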